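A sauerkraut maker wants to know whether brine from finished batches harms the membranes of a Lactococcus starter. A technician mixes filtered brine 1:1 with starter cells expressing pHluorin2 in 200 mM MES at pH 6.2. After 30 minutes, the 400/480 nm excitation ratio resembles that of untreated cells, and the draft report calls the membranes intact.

**Does the measurement justify the report?**

It does not. Sour, lactate-rich samples can dim pHluorin2 and abolish its peaks despite MES, making both normal and low ratios misleading.

**How should the test be repeated?**

Titrate the brine to pH 6.2 with NaOH first. Excite at 400, 440 and 480 nm, collecting emission at 520 nm. Interpret only wells where F440 falls below the average of the other readings. Otherwise, check pH and repeat.

**Must this starter be affected?**

No, the evidence is limited to a Listeria sensor. Compare excitation scans in raw and adjusted brine to find out.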